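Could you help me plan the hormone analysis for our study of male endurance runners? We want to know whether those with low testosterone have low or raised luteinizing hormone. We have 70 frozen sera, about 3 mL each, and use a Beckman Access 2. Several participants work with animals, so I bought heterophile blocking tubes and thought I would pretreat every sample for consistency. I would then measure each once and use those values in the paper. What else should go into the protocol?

Please keep untreated serum as your primary material. On the Access LH assay, blocking tubes can generate false elevations. Most samples stay close to baseline, but an appreciable minority can read two to forty times higher. A runner with low LH could then appear to have primary testicular failure, and treating everyone would not cancel the error because it strikes so unevenly.

1. Read the reagent insert for anti-mouse components. The Access particles carry goat anti-mouse complexes, and their interaction with the blocker's mouse antibodies is the likely, though unconfirmed, explanation.
2. Send questionable sera, untreated, to another platform such as Roche Cobas before trying any blocker. This is your most valuable check.
3. If you still want to use the tubes, measure treated and untreated portions on both systems. Add several interference-free sera, because one well-behaved control proves little.
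4. Calculate treated/untreated LH for each man on each system, and display the ratios on a log scale. Report the median, range, and proportions at least doubled or halved. Run a Wilcoxon signed-rank test, but inspect the extremes whatever its result.
5. Obtain the coefficient of variation (CV) from replicates and flag changes above about 2.8 × CV. With a CV of 5%, that means 14%.
6. Establish the usual Beckman/Roche ratio from untreated pairs, so that a calibration difference is not mistaken for interference.
7. Review every flag against Roche. An increase on Access alone points to the tube, and that value must stay out of your endocrine analysis. A decrease into agreement points to real interference.
8. Follow up untreated discrepancies even when blocking raises the result or does nothing. Ask Beckman about blockers for interference against goat antibodies or the alkaline phosphatase label.

The evidence is limited, especially in adults, and the frequency in healthy athletes is uncertain. Step 3 will show how your own sera and tube product behave.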